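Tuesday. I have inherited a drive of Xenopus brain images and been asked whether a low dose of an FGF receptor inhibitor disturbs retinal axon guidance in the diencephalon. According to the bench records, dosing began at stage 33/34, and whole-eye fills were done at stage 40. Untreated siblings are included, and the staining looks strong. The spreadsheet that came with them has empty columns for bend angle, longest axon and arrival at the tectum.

I should make my main score the maximum tract width past the bend divided by the width at the bend. All three existing columns could look healthy if a large share of axons halted there and the others carried on.

I'll hide the treatment names, settle landmarks and boundaries using controls, then measure squarely across every good fill, even where the tectum is innervated. If treated ratios fall below the siblings' expected value of roughly 1, I'll look for real downstream thinning and tips collected at the bend before calling it stalling.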